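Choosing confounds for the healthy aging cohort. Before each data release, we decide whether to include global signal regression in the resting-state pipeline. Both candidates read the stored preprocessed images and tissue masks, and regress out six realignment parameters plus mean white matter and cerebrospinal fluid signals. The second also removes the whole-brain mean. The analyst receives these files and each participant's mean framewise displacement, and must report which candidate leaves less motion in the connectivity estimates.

A hasty report could mistake a signed mean near zero for clean data, although positive and negative motion correlations cancel. The standard procedure covers this.

1. Run each candidate once. Repetition is needed when a stage starts randomly, as ICA-AROMA does, particularly with DiCER after it. Cohort results then shift between runs, and we would report the mean and range of about ten. These candidates only regress out stored parameters and averages within fixed masks, so reruns would be identical.
2. Use the same participants, filter and parcellation for both, so that any difference comes from the confound model.
3. Correlate each edge with mean framewise displacement across participants. Report the signed mean and median absolute value, which show direction and magnitude respectively.
4. Bootstrap the difference, using the same resampled participants for both candidates. This measures sampling uncertainty, and there is no algorithmic spread to add.
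5. Check distance dependence and preserved signal before choosing, because lower motion correlations can come at a cost to either.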